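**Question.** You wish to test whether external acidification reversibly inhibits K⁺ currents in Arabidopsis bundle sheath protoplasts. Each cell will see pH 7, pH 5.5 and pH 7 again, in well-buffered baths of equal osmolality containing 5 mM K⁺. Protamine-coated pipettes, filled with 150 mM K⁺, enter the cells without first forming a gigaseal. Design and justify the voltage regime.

**Model answer.** Osmotic artefacts on switching baths can be set aside because the osmolalities match. A before, during and after design, though, assumes that the sample would stay unchanged if left alone. If the condition maintained between readings causes progressive damage, that damage becomes confused with treatment and recovery.

The maintained condition here is the holding potential. In leaf protoplasts lacking a prior gigaseal, negative holds often produce escalating inward current and eventual cell loss. This could conceal inhibition, mimic recovery or prevent washout altogether. The effect is unexplained and rests on one laboratory's observations.

The command should therefore be 0 mV from before contact. Begin only when the current has declined and become constant, usually within ten minutes, and small steps show acceptable resistance and access. At each pH, apply one-second test pulses, omitting leak subtraction because K⁺ channels are open at the hold. Return to 0 mV for 20–30 seconds between sweeps, and remain there during both bath exchanges.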